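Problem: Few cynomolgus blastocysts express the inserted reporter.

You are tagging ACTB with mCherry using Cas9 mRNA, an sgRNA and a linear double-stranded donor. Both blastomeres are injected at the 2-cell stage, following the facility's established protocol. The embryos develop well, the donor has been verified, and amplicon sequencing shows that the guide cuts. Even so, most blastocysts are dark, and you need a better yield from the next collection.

Change the injection stage first. Late 2-cell injection helps in mice, but cynomolgus knock-in works much better in zygotes. Waiting until four cells, nearer monkey genome activation, lowers the yield further. Good cutting does not show that the embryo will repair from your donor.

Look for two pronuclei from about six hours after sperm injection. Once they appear, deliver 1–3 pl containing Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl, with homology arms of roughly 800 bases.

For a further gain, include CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each. This temporarily suppresses microhomology-mediated end joining, which competes with donor-directed repair. Verify the knockdown by quantitative RT-PCR, and divide at least three collections between POLQ and control guides. Score positive blastocysts per injected embryo and sequence both junctions.

Evidence for the stage ranking is narrow, so your gain is uncertain. Return to later injection only if it outperforms zygotes injected from the same collection.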